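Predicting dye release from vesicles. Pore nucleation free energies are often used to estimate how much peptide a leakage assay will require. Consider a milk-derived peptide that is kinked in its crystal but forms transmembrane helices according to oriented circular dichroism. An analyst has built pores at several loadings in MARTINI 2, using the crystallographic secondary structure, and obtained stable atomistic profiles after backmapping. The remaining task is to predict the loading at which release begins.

The pores should first be rebuilt with every residue designated helical. A coarse-grained hinge admits U-shaped conformations, which stabilize pores weakly and outlive atomistic sampling. The resulting profiles can appear converged while lying tens of kJ/mol too high. Because nucleation rates depend exponentially on the barrier, the required loading could be badly overestimated. Backmapping releases the helical restraints, so real kinks can reappear.

This default lacks quantitative experimental validation, and laboratories differ in their findings. Count spanning and U-shaped chains in both preparations, and test the prediction against a leakage titration.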